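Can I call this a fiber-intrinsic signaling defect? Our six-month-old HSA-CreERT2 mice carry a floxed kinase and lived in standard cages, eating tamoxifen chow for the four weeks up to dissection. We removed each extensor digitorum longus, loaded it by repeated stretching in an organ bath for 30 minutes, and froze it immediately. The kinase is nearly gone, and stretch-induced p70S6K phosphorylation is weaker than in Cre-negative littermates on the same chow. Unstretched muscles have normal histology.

Yes, that reading is sound.

The time to doubt this driver is when tamoxifen is present while satellite cells are activated, as happens over days of surgical overload. Their differentiating progeny switch on the skeletal actin promoter and appear to lose the gene too, probably before fusing, so a progenitor defect can pass for a fiber defect. In those experiments, you finish dosing about two weeks before surgery and measure any expression that fusion restores. The evidence for this is indirect and labs' results differ, so anyone doing overload should test sorted myogenic cells for recombination.

Your loading, however, lasted 30 minutes and began after dissection. Throughout dosing, these were undisturbed adult muscles with overwhelmingly quiescent satellite cells. Half an hour is far too short for those cells to differentiate, recombine the gene and lose the protein.

Keep your feeding schedule and analyze as usual. Normalize phosphorylated to total p70S6K, compare the stretch response between genotypes with the mouse as the unit, and report that fibers need the kinase for a full response.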